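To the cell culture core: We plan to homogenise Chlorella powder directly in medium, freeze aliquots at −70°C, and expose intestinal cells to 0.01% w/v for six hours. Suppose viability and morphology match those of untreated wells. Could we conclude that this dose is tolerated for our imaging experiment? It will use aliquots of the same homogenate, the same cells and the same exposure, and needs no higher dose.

Yes, you could. Your preparation does include everything that came in the jar, and production leftovers can have effects that are mistaken for those of the named material. With dried algae, washable residue, possibly growth-medium salts, can make an extract look far more toxic than the washed biomass would. That matters when someone ranks species or seeks the highest usable dose.

You are asking only whether this particular homogenate is tolerated at one dose. Any residue will be present in the test at exactly the level it reaches during imaging. It may well lower the maximum the cells could stand, but healthy wells would show that you are under that limit anyway.

Homogenise directly as planned, score the cells after the full six hours, and proceed at 0.01% if they match the controls.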